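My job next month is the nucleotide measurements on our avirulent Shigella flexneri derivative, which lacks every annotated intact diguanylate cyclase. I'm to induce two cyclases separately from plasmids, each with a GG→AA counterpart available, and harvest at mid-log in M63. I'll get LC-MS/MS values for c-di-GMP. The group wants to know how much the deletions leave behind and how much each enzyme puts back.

Both answers need an empty-vector culture. Under these growth conditions, cyclase-deleted S. flexneri keeps close to wild-type c-di-GMP with empty vector, whereas induced GG→AA protein pushes it below detection. Neither the reason nor the size of that fall is known. With only the mutants, I'd declare the pool gone and give the enzymes too much credit. The effect is known from one strain and labs don't all agree, so I'll test ours.

I'll grow the empty-vector, active and mutant cultures together, beside the parent with its cyclases intact and empty vector, all induced alike. Each active construct gets compared with empty vector for net effect and with its mutant for catalytic dependence. Mutant against empty tells me what inactive protein does.

I'll obtain the detection limit, write missing peaks as upper bounds, and cross-check with a riboswitch reporter. Any leftover pool might come from pseudogenes, but these samples won't establish that.

If the controls are measurable and equal, either works. If both are undetectable, I'll give the limit and leave them unranked. If they split, I'll show both and answer the group's questions from empty vector.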